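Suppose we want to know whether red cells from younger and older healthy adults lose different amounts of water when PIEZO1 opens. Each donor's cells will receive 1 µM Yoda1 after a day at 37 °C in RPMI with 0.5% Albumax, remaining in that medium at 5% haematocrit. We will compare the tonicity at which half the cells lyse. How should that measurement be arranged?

Cells burst on swelling to a critical volume, so dehydrated cells burst at lower tonicity. The signal is therefore the half-lysis tonicity with DMSO minus that with Yoda1, at equal incubation times. Calcium and shape respond within minutes, but this difference requires water loss, which here becomes detectable after about 6 hours. Early differences near zero thus cannot rank donors. Saline with 2 mM calcium allows dehydration within 30 minutes, so fresh cells treated in it provide the positive control. Because hydration changes over time, measure it alongside any functional assay, and compare donors at 6 and 24 hours.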